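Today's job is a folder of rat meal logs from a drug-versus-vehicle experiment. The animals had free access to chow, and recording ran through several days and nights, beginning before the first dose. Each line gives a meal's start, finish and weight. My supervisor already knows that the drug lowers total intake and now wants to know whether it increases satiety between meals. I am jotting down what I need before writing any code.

What does a rat carry into a pause? It has the meal just finished plus whatever remains of earlier ones. Dividing the pause by that last meal alone would miss the remainder and count baseline waiting as satiety. If the drug merely shrinks meals, I could announce an effect that isn't there.

So I need a running fullness column, starting from zero after a long predose pause. For each meal, the remainder is max(0, √(last fullness) − k × gap/2)², with gap measured from the previous meal's end. Adding the meal's grams gives the new fullness. Having no emptying data, I'll select k by prediction of held-out vehicle intervals and apply it to everyone.

The main analysis is then a line, interval = a + b × fullness, with both terms varying by group and a random intercept per rat. Days and nights get separate fits, although fullness runs straight through. I'll compare b, the extra wait per gram, and predicted waits at the same fullness.

I'll see whether the conclusion survives 0.5k and 1.5k. Even then, these logs can't distinguish heightened sensitivity from slower emptying.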